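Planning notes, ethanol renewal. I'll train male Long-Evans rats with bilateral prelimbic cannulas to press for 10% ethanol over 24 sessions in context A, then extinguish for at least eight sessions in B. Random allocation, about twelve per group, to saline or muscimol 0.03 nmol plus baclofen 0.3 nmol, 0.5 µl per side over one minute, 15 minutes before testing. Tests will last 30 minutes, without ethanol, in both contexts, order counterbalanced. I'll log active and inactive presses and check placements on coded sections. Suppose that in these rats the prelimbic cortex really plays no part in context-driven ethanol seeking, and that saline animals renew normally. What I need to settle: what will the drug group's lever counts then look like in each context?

Muscimol plus baclofen will silence whatever tissue it reaches, and my readout is a movement, so a sluggish rat could look like one that has stopped seeking ethanol. For that to happen here, the drugs would have to reach motor areas in an effective amount, or prelimbic inactivation itself would have to hinder pressing.

Neither is likely. These are conventional doses for local cortical inactivation, and 0.5 µl should act within roughly a millimetre of the tip. With accurate placements, that covers mainly prelimbic cortex and the edges of its medial prefrontal neighbours, well away from primary motor cortex. The total amount is far too small to sedate a rat after absorption, and prelimbic cortex isn't needed to walk to a lever and press it. The coded sections will identify misplaced cannulas. Inactive presses will probably be too few to be a sensitive motor measure, but there is little reason to expect a motor deficit in the first place.

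So, if prelimbic cortex plays no part in renewal, the drug group should look like the saline group. In B, active pressing will stay low, near the level at the end of extinction. In A, it will rise clearly, by about as much as in controls. As a rough illustration, that might be five to ten presses in B against twenty to forty in A, with most coming early in the 30 minutes because no ethanol is delivered. Inactive presses will stay at a few per session in both contexts. Responding may be somewhat lower on the second test, but counterbalancing spreads that evenly.

I expect a clear effect of context on active presses, with no treatment effect or treatment-by-context interaction beyond sampling noise. The drug group will renew normally.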